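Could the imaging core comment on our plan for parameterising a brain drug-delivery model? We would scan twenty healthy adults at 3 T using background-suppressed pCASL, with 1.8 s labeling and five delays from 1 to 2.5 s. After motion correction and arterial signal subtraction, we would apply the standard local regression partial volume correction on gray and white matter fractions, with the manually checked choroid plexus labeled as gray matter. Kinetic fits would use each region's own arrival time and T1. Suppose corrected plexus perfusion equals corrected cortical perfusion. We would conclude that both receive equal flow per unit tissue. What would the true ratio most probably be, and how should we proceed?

I'll start with the labeled water arriving in the arteries. Residual arterial signal could inflate plexus flow, but it is being subtracted. Regional arrival times and T1 values deal with the obvious kinetic differences, and manual checking makes gross mislabeling unlikely.

After arrival, most cortical label stays in tissue. In the plexus, water crosses leaky capillaries and a very permeable epithelium, so some reaches ventricular CSF within these delays. There its T1 is around four seconds, and it outlasts label in tissue. A regression on gray and white fractions alone assumes that CSF contributes no difference signal. Background suppression doesn't make that true, because it suppresses static signal while preserving the label difference.

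The regression must put that CSF signal somewhere, and around the plexus it will mostly go to the gray matter term. Small tissue fractions magnify the error. Although much of this water did arrive through the plexus, fitting it with tissue relaxation reads its persistence as extra flow. Cortex borders CSF too, but I expect a smaller proportional error there than in a thin structure immersed in it.

Could anything push the other way? Kernels reaching thalamus or hippocampus would blur plexus values toward ordinary gray matter. Unresolved fluid between fronds would make flow per gram of actual tissue higher than flow per segmented volume, which matters given the high plexus flows in animals. That limits what I can say per gram, but leaves the misassigned signal in place.

For tissue as segmented, I expect the true plexus to cortex ratio to be below one, with moderate confidence in the direction and little in the size. I would not enter equal flows in the model. I would refit with a CSF signal term and plexus as its own class, and add a long echo time acquisition in a few volunteers to measure the CSF label directly.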